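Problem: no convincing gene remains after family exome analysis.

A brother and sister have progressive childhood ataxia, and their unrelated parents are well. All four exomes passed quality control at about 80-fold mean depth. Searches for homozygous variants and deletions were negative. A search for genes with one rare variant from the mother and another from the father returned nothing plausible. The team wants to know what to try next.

Possible cause: the caller overlooked a parent's allele, so the inheritance filter discarded the gene. This is most likely near homopolymers and other repeats.

Fix: drop the parental conditions. Across all genes, find those with at least two rare heterozygous coding or splice-region variants present in both children. Only then add the parents' genotypes, to order the pairs and establish phase. Wherever neither parent has a call, open their alignments, even if the reference genotype looks confident. Matching alternate reads suggest transmission, while thin coverage settles nothing. Verify surviving pairs by Sanger sequencing.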